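What a strain already contains can shrink or enlarge the effect of whatever you change in it.

*Shrinking.* E. coli K-12 is used to couple foreign sugar chains to proteins because it makes no equivalent surface chain. Remnants of its native pathway can still hinder coupling, by an uncertain mechanism, so good foreign enzymes look feeble.

*Enlarging.* Vibrio fischeri strains often have a biofilm gene removed to keep cultures evenly suspended. Losing a regulator can then raise a biofilm promoter's activity, possibly through feedback, although it hardly matters in intact cells. In both examples, the host helps set the effect size.

**Exercise**

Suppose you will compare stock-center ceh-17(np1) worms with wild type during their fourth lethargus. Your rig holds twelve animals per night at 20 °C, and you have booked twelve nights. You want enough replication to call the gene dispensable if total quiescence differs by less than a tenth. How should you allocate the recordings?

**Solution**

Any replicate calculation assumes that the difference between strains is the effect of the gene. Here np1 corresponds to the introduced enzymes or lost regulator, and the rest of the stock's genome to the bacterial host. This stock happens to be a shrinking case. Splitting the places 72 and 72 could yield a precise, nearly normal total and a false verdict of dispensability.

The strain also carries fln-2(ot611), and either this or another variant masks a deficit visible after outcrossing. Postpone the booking. Genotype fln-2 in mutants, controls and males, and backcross to verified wild type until you have np1 without ot611. Then run four wild-type, four stock and four outcrossed worms nightly. Alongside totals, test whether genotype alters the lengthening of sleep after longer motion bouts, accounting for repeated bouts within animals. Expect impairment in both mutant lines.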